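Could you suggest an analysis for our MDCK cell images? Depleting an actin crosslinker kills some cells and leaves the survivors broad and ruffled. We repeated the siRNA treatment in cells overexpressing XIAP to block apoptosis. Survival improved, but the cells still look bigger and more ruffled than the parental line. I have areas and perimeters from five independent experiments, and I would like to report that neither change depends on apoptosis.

First image XIAP cells given control siRNA. The related inhibitor DIAP1 can itself enlarge fly intestinal stem cells, where bigger cells have more convoluted outlines. Whether XIAP does this in your line needs checking, since it could mimic both phenotypes.

Only enlargement beyond XIAP alone supports an apoptosis-independent size effect, and equal enlargement is inconclusive. Next, plot form factor (4π × area/perimeter²) against area for each condition. If they are related and sizes differ, compare depleted XIAP cells with each single treatment at matching areas, using experiments as replicates.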